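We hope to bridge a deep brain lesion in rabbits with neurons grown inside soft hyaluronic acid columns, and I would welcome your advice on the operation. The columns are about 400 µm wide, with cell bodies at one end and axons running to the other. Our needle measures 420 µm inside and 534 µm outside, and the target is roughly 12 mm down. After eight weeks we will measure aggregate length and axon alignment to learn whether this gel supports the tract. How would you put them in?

I would put them in under a sheath that you break at the target. With agarose-encased grafts in rat brain, an open needle occasionally compresses the cell aggregate and leaves the axons wavy, despite a fine bore and gentle release. The evidence amounts to a small body of qualitative tissue imaging. Your gel and species lie outside that experience, so assume the same is possible. Because the damage occurs at delivery, you could end up blaming the gel for something that happened in surgery.

1. Cut 2 cm of Isoplast 2510 tubing, with an inner diameter of 559 µm and an outer diameter of 686 µm.
2. Fuse one end shut using an electric bag sealer.
3. Leave 0.5 mm of seal, and cut into it three times in line with the tube to vent and weaken it.
4. Load a column into your needle, fit the sheath over it, and connect the needle to a syringe on the stereotactic frame.
5. Incise the dura and lower the assembly to the target.
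6. Lock the needle in place and lift the sheath with forceps until the seal gives.
7. Brace the plunger with a stationary arm and bring out the needle and sheath.

The sheath widens the assembly by about 150 µm, and its effect on brain injury is unsettled. It is meant to keep tissue out of the bore, which is one possible source of compression. It would not be expected to help with damage from loading or release. If sheathed grafts still look compacted, photograph spare columns before loading and after release into a dish of medium. Sound handling leaves them unchanged, and any fresh compression tells you to fix those steps.

Use the sheath from the first rabbit onward, and take your eight-week measurements from cleared sections thick enough to contain the graft uncut.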